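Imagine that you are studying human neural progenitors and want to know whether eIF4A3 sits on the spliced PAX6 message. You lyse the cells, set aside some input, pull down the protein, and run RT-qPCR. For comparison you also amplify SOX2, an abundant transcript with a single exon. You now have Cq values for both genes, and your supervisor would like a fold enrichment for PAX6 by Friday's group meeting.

What goes in the denominator? SOX2 is tempting, but intronless messages as a class crosslink weakly to eIF4A3 and Casc3, so you could be dividing away real binding. Run a matched IgG pulldown from the same lysate, and divide the fraction of input PAX6 recovered with your antibody by the fraction recovered with IgG. Then give SOX2 the same treatment, as a comparison transcript. Labs get mixed answers here, and yours may turn out clean. Call it negative only when it matches IgG and depleting eIF4A3 leaves its recovery unchanged.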